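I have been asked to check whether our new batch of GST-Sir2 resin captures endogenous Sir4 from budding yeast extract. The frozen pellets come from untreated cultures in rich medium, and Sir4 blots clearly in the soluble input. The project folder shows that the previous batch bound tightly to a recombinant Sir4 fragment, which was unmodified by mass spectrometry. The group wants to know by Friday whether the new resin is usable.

Can I use these pellets as they are? With a deacylase as bait, untreated cells can mislead when the prey is a substrate held through its acyl group. The cells may remove that group before harvest, leaving plenty of protein that binds poorly. In that situation I would inhibit sirtuins with nicotinamide in the living culture and process an untreated culture beside it.

Here, though, Sir2 binds tightly to a piece of Sir4 that carries no modification. This interaction does not need an acyl group, which fits Sir4's role as a structural partner in the silencing complex. I have no reason to grow treated cultures, and the frozen pellets will do.

I will break the cells cold with protease inhibitors, clarify the extract and save an input sample. Equal portions will go onto the new resin and GST-only resin at 4°C. After washing, I will blot for Sir4 and stain for bait loading. Clear capture above the GST control will pass the batch. If capture fails, I will check bait integrity and Sir4 degradation first.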